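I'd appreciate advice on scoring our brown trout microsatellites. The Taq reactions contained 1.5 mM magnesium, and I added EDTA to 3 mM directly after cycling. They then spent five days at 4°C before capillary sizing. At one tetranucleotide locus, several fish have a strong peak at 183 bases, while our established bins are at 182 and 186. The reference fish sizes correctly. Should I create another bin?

Yes, treat it as a candidate allele. A one-base increase would make me wary if the product had been refrigerated untreated, because active Taq can add a further base beyond its usual A. Your EDTA tied up the magnesium from the start, however, and five days is within its useful span.

Proceed with ordinary scoring. Check the size standard in those wells, exclude pull-up from other dyes, create the 183 bin, and score its carriers consistently. Apply your normal confirmation rule for new alleles. Your storage procedure can stay as it is.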